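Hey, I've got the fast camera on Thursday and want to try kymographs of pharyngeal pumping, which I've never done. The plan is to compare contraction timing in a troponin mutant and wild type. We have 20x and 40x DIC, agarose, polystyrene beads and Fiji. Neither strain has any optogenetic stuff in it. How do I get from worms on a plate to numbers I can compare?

I'd film the terminal bulb of bead-immobilised worms, use serotonin to keep them pumping, and measure how long the grinder stays displaced in each pump. On Wednesday, pick L4s of both strains so that you have matched young adults, and have someone code the plates.

Make pads of 5 to 10% agarose in M9. Add about 1 µl of beads (ideally 0.1 µm) containing 10 mM serotonin, then a few worms and a coverslip. Serotonin matters because mounted worms often stop pumping. Avoid azide and levamisole, which interfere with muscle function. Wait about 10 minutes, keep the temperature steady and alternate strains. Try a few slides before Thursday. If worms wriggle, use less liquid, and if they won't pump, try a softer pad with a little OP50.

Use 40x DIC, switching to 20x if the bulb drifts out of view. Crop the sensor and record 20 to 30 seconds at about 200 frames per second, with exposures of 1 to 2 ms. A pump lasts only around 100 to 200 ms, so this gives you 20 to 40 frames across it. Save uncompressed, check the actual frame rate, and aim for 15 worms per strain.

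In Fiji, draw a line about 5 pixels wide through the grinder along its direction of travel and run Multi Kymograph. Each row is one frame, and each pump appears as a sideways excursion. Mark movement onset, peak displacement and return to rest for about 20 consecutive pumps. Multiplying row differences by the frame interval gives contraction time, relaxation time and total duration, while onset to onset gives the period. Analyse your first movie before filming the rest.

Compare one median per worm using Welch's t-test, since pumps from one animal aren't independent, and repeat on two more days if you can. Also plot duration against rate, because a mutant that pumps more slowly can have longer pumps for that reason alone.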